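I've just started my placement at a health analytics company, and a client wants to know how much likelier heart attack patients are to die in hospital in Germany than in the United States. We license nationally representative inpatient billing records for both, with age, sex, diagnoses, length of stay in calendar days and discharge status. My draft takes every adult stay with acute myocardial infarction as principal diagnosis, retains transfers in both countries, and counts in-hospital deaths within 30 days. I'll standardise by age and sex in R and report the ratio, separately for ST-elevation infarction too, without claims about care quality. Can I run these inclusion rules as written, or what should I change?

The ratio is interpretable only if a comparable patient generates an inpatient record in both countries. Standardisation handles age and sex, while the principal diagnosis rule reasonably limits incidental infarctions. Coding of smaller infarctions may differ, but the separate ST-elevation result already reduces that concern.

Transfers can count one patient twice, usually adding a surviving stay. Without linkage, however, dropping them introduces its own selection, so retaining them and reporting per stay is defensible. Longer German stays also allow more time for a death to occur in hospital. That would undermine a claim about total 30-day mortality, but it is part of the in-hospital outcome the client requested.

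Entry into the records is more troublesome. In the United States, a patient who arrives alive and dies in the emergency department before an admission order is generally billed as an outpatient and is absent from inpatient files. In Germany, a similar patient receiving resuscitation or intensive treatment is much more likely to become an inpatient case. Both died in hospital, yet only one is counted. Because infarction deaths cluster in the first hours, a small number of such patients can materially raise the German numerator. Restricting to ST-elevation infarction offers no protection, since early deaths are especially prominent there.

The missing American deaths cannot be recovered from these files. Calendar-day length of stay does allow both cohorts to start after most of this discrepancy has passed. Survivors and deaths must be removed alike, and the price is that genuine first-day differences go unmeasured.

Change one rule: in both countries, exclude every stay ending on the calendar day of admission, whatever its outcome. Report the standardised ratios as in-hospital mortality per stay among patients still hospitalised after the admission day. The recording difference very likely inflates the draft's Germany-to-US ratio, although its size is uncertain and this restriction will not remove it entirely.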